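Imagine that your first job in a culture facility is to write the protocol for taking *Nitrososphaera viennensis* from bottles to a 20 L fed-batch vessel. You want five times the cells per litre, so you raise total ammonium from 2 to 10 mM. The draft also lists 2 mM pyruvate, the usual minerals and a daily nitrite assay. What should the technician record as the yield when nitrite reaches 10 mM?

The technician should record a measured cell number. With this recipe, growth stops at around 6 mM nitrite while oxidation continues, so you can get roughly 40% fewer cells than nitrite promises. Write in 5 mM total pyruvate, one mole for every two of ammonium. That is a workable ratio, though pyruvate shortage is only a suspected cause of the stall. Above all, require cell measurements late in the run. Extract DNA, calibrate it against 16S qPCR, divide by 3.4 fg per cell, and put that figure on the batch record.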